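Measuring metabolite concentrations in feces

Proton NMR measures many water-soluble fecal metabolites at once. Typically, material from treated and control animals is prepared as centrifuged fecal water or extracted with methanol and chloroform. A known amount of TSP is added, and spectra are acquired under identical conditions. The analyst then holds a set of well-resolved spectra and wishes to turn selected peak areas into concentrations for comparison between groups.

Remove any broad background before treating integrals as concentrations. Both preparations can leave it, and solvent extraction may worsen it. It adds a different area to each sample's integrals, which sharp lines do not rule out and normalization cannot cancel. Look for diverging baselines at 1–5 ppm in equally scaled overlays. Flat, consistent ones can be left alone.

The preferred remedy is 3 kDa ultrafiltration of fecal water (14,000 × g, 30 minutes, 4 °C), after ten rinses to wash glycerol from the filters.

Where that is impractical, filter matched aliquots from every group and correct the unfiltered, phased spectra numerically. At each point, subtract the minimum intensity within ±W Hz. Then zero the result by subtracting the mean of its signal-free first sixteenth. Vary W from a starting value of 175 Hz until the baselines best match the filtered ones, and use that width everywhere. Integrate outside the broadened water region.

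Credible differences withstand modest changes in W and appear after filtration. Because this correction is only lightly validated, check important concentrations by standard addition.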